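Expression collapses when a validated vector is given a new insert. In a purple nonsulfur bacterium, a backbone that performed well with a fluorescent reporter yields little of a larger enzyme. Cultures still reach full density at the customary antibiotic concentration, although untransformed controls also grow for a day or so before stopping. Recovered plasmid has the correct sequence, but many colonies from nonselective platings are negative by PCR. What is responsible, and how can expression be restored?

The likeliest cause is plasmid loss, probably because selection is weak. A marker that holds one construct can fail with a different insert or origin. Growth of the untransformed controls shows that the antibiotic allows several divisions, and the PCR-negative colonies fit, so full density says little about how many cells are producing.

I would work through it in this order:

1. Measure retention. Plate enzyme and reporter cultures without antibiotic at inoculation and harvest, then patch 50 to 100 colonies of each onto plates that fully stop the parent. Confirm a few by PCR, with a chromosomal control to exclude failed lysis. Alternatively, run qPCR on total DNA, where less than one plasmid per chromosome means poor maintenance.
2. Change marker before raising the dose, which can slow growth without improving retention. If this is Rhodopseudomonas palustris CGA009 on kanamycin, switch to gentamicin resistance and select at 300 µg/mL. Gentamicin stops plasmid-free cells sooner and can hold constructs that kanamycin loses, though that is less certain in phototrophic growth. Other species need their own choice of drug and dose. Test fresh antibiotics in your actual medium and lighting, and take one that spares carriers but stops the parent quickly, leaving no survivors after ten days on drug-free plates. Tetracycline degrades in light, and high salt, phosphate or magnesium can weaken aminoglycosides. Then recheck retention with the enzyme construct itself.
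3. Limit the opportunity for takeover. Start from a fresh, PCR-positive colony, avoid serial subculture, and wash the inoculum into fresh selective medium.
4. Reduce the burden. Use an inducible promoter that works in your host and induce at mid-exponential phase, or weaken the promoter or ribosome binding site. Lower expression per cell often gives more enzyme overall.
5. Stabilise the construct if loss continues. Add a partitioning and addiction module such as RK2 parCBA/parDE, or integrate the cassette at a neutral chromosomal site. Integration lowers gene dosage but is the better choice for long cultures.

The quickest confirmation is to compare enzyme per unit biomass in a fresh culture and a passaged one, alongside retention. If both fall together, you have your explanation. If yield stays low with over 90% retention, blot the soluble and insoluble fractions. Insoluble protein calls for cooler, slower expression, while little in either fraction points to poor translation or degradation, so revisit the ribosome binding site and codon usage.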